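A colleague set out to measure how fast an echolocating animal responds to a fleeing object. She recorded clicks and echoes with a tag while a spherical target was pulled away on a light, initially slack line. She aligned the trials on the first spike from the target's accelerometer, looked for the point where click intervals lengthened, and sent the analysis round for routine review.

The alignment needs redoing. That first spike marks the line coming taut and swinging the tie point toward the pull. A sphere reflects almost identically as it turns, so the animal probably has no cue yet. This stage can last about 100 ms, which could make her latency twice what it should be.

She should build an echogram by bandpassing the audio, taking its envelope, and placing the stretches following successive clicks side by side. Trials in which the target outpaces the animal will show a crisp V. Its apex is the new time zero, and gradual or hidden turns should be dropped. She can then repeat her click-interval analysis.

Subtracting a fixed offset would ignore differences between rigs, and integrating acceleration is unreliable because tilt mixes in gravity. The sensor's proper job is stimulus strength: remove gravity and calculate RMS over the 500 ms following the first transient.

The apex does slightly trail the first real displacement. If responses land at or before zero, she should also report latency from the trace's first bend.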